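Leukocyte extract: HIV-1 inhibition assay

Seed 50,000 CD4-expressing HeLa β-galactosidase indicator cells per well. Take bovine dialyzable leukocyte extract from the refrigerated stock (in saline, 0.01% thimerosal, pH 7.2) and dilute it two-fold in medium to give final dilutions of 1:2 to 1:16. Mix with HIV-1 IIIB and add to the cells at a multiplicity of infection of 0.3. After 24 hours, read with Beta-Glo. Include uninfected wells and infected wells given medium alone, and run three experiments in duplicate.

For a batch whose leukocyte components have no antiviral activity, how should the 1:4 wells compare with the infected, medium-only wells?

The preservative goes into the wells along with the extract. Thimerosal at 0.01% is 100 μg/mL, so the 1:4 wells contain 25 μg/mL, roughly 60 μM. This organomercurial damages cultured cells at low micromolar concentrations over a day, and serum is unlikely to protect against so large a dose. Dying HeLa cells make little β-galactosidase, and the medium-only wells have no such exposure. Testing the extract itself requires preservative-free material, or removal of the thimerosal, with a matched vehicle control and parallel viability measurements.

Even with an inactive batch, the 1:4 wells should read far below the infected controls, probably at or below uninfected background, because thimerosal toxicity will mimic inhibition.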